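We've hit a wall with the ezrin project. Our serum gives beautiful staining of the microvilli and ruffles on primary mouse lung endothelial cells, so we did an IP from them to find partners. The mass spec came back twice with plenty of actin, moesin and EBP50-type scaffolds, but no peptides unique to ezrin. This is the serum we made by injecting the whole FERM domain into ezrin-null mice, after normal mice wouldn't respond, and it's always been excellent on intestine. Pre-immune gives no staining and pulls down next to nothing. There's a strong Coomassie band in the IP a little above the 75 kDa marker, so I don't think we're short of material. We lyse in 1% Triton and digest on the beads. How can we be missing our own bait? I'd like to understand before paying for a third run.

Your bait in these cells is very probably moesin. The ezrin and moesin FERM domains are about 85% identical, so a serum against the whole domain can readily recognize both. Your ezrin-null mice still make moesin, but self-tolerance does not guarantee a specific serum. Blank pre-immune doesn't either, because cross-reactive antibodies also arise through immunization.

Endothelial cells express mostly moesin and little ezrin, so even weak cross-reactivity could supply the whole signal. Intestinal epithelium is rich in ezrin and essentially lacks moesin, which would have hidden the cross-reaction. Moesin also fits the staining, the partners and your band, running at about 77 kDa against ezrin's 81. Its recovery argues against a lysis or digestion problem.

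Before paying for another run or calling the staining ezrin, I would do the following.

1. Blot the input, IP and unbound fraction with monoclonals specific for ezrin, for moesin and for radixin, including intestinal epithelium as a control. I expect abundant moesin and little or no ezrin.
2. Ask the facility to check moesin's unique peptides and abundance in the existing data, and confirm that ezrin was in the search database.
3. Stain and IP lung endothelial cells from your ezrin-null mice, if available, beside wild-type cells. Persistent signal proves cross-reaction, and loss after moesin knockdown identifies its source.

If ezrin is present, use a knockout-validated antibody against its divergent region, or tagged ezrin at low expression. You could also deplete your serum on immobilized moesin and radixin FERM domains and retest it on wild-type and null cells, though little activity may remain. If ezrin is undetectable, switch to epithelial cells or pursue moesin, for which you already have two candidate partner lists.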